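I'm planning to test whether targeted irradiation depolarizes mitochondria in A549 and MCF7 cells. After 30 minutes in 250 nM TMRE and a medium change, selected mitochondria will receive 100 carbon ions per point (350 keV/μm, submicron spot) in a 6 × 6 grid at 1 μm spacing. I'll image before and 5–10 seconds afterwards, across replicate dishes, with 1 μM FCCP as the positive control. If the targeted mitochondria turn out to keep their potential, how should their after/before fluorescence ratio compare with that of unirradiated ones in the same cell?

A TMRE molecule spends the 30 minute loading period crossing membranes and accumulating in polarized mitochondria, reaching very roughly millimolar concentration. After the medium change it begins to leak slowly from the cell, and each image brings a small chance of photobleaching. Targeted and untargeted mitochondria share these losses, so they largely cancel within a cell, particularly over a short interval.

Then the ions arrive, raising the possibility that the dye is destroyed while the potential survives. A fluence of 100 ions per square micrometre at 350 keV/μm gives roughly 5–6 kGy averaged over the grid. That is enormous biologically, but amounts to only about 0.02 eV per dye molecule. With tens of electronvolts deposited per ionization, roughly one molecule in a thousand is hit directly. Water radiolysis adds radicals totalling around a millimolar, which could bleach a clean dye solution. In the matrix, however, TMRE is surrounded by molar concentrations of amino acid residues, plus lipids and glutathione, which intercept nearly all of them. Dye loss is likely to be around a percent or less, whereas mimicking depolarization would take tens of percent. The dose is higher at each spot, but covers correspondingly less of the dye.

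During the following 5–10 seconds, a surviving molecule in a still polarized mitochondrion remains held by the same voltage. Loading at 250 nM may cause some self-quenching, which could blunt or briefly reverse the response to partial depolarization. It would not create a change at constant potential, and the FCCP time course will help show how the signal responds.

If the targeted mitochondria keep their potential, their after/before ratio should be essentially the same as that of unirradiated mitochondria in the same cell, with both near one or slightly below it from imaging losses. A marked drop confined to the target would indicate dye release through depolarization or membrane damage, and would not be explained by beam bleaching.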